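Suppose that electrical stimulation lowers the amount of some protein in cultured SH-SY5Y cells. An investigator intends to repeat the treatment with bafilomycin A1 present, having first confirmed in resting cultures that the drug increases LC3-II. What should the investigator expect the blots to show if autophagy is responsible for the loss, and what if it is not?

LC3-II is made as autophagosomes form and is destroyed in lysosomes. Bafilomycin stops the destruction, so the excess over vehicle reflects both how much was made and how well degradation was blocked.

Call that excess R, and define it separately for each condition:

R(sham) = LC3-II(drug, sham) − LC3-II(vehicle, sham)

R(stim) = LC3-II(drug, stimulated) − LC3-II(vehicle, stimulated)

An intact block should prevent autophagic loss and leave other routes running. Resting cultures, however, speak only to R(sham). In these cells stimulation can pull R(stim) to about zero, probably by weakening the block, though drug loss or reduced autophagosome formation could also explain it. Continued protein loss is therefore possible under either hypothesis.

So measure all four terms in the experimental cells, with identically handled shams, drug present throughout, and harvest as stimulation ends. If R(sham) is not clearly positive, fix the drug or assay. Loss abolished by the drug implicates lysosomes. Continued loss argues against autophagy when R(sham) is clearly positive and R(stim) at least matches it. When R(stim) is clearly smaller, leave the route open until a block passes this test.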